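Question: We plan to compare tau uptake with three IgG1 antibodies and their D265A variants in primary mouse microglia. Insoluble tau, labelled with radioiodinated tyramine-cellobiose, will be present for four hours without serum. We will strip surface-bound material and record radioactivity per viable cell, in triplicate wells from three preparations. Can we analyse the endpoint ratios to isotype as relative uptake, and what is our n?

Best answer: Uneven cell survival would be most people's objection, but you already normalise to viable cells. The subtler issue is using cell contents to measure entry, which fails if the signal escapes faster in some groups. Cytosolic cytochrome c can misrank mitochondrial leakage in this way, probably because some cell lines export more of it.

With immunostaining, your comparison would be vulnerable. Fc-competent IgG1 can lower cellular tau while D265A roughly doubles it, probably because their cargo is degraded at different rates.

However, that reversal needs digestion to remove the signal. Tyramine-cellobiose is a classic residualising label, which stays trapped in lysosomes for many hours after its protein is destroyed. Your counts therefore include both intact and digested tau.

Average the triplicates, calculate ratios within each preparation, and analyse their logarithms with n = 3. Read higher counts as greater uptake.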